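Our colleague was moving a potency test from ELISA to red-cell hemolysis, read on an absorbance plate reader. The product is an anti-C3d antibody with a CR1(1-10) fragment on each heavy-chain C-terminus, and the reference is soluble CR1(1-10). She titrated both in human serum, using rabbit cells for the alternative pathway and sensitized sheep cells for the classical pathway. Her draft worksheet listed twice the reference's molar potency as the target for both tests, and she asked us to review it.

The alternative-pathway target is too low. Two tethered CR1 units can probably grip neighboring C3b molecules together, an advantage that counting domains misses with either readout. Classical convertases, built on C4b, show no comparable gain. She should divide the monomer's IC50 by the fusion's, in moles of intact protein, for each pathway separately. The expected ratio is roughly 6 to 12 with rabbit cells and about two with sheep cells, subject to confirmation with verified lots. Her worksheet could reject sound material while accepting a lot that had lost bivalency.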